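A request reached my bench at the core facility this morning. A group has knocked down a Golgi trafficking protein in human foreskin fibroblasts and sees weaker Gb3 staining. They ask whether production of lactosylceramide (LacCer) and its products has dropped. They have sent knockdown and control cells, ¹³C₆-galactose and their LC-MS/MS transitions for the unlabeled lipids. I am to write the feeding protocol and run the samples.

The first line of my protocol will say, "Use normal growth medium with 25 mM glucose, add 2.5 mM labeled galactose, and do not starve the cells." Otherwise someone will withdraw glucose to boost enrichment. Even partial withdrawal is said to reduce labeling markedly, plausibly because synthesis depends on glucose for energy and raw materials. This is not firmly established, so if they need less, I will pilot 0, 5 and 25 mM for a day with unchanged tracer. I would leave the restricted extracts undiluted and judge both fraction labeled and amount per milligram of protein.

Their transition list also needs more than a single shift. Label crosses from UDP-galactose into UDP-glucose even with glucose in tenfold excess, leaving under a third of labeled LacCer and GM3 at M+6. For singly charged ions, I will enter +6.02 and +12.04 for all three lipids, with +18.06 added for Gb3.

I will sample at 10, 22 and 36 hours, confirm that label accumulates, and compare the combined labeled LacCer, GM3 and Gb3, so that LacCer already converted onward still counts.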